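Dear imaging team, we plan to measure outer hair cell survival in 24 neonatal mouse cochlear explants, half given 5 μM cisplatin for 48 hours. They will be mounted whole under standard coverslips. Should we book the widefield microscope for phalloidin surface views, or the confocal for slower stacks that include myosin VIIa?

Surface views rely on a detachable part to prove that the whole is present, and such evidence can survive the separation. In single-cell secretion assays, for example, antibody wanders into another cell's capture particle and stays there, although its producer is elsewhere. For you, a hair bundle remaining after its cell has gone would make the drug seem milder.

Please book the confocal. Cisplatin decapitates about 7% of hair cells under your conditions. Had you been using gentamicin, at about 2%, widefield bundle counts would have served. Set each stack to run from the bundles through the myosin VIIa-positive bodies, and keep the individual planes, since projections can create false pairings. In both groups, score only bundles that have a body attached.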